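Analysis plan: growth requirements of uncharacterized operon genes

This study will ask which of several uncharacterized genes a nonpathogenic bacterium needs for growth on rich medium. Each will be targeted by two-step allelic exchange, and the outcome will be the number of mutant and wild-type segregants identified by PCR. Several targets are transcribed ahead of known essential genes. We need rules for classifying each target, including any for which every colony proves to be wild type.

Failure to recover a deletion will not be scored as essentiality. In Pseudomonas aeruginosa, a dispensable gene ahead of essential genes can resist in-frame deletion while accepting a resistance cassette in the operon's direction. The support is unquantified laboratory experience with one gene, lbcA, in one strain, so we will plan for this as a possibility in our organism.

1. Targets will be sorted by position. Ordinary loci will receive an unmarked in-frame deletion only. Those upstream of essential genes will also receive a co-oriented replacement, built at the same time.

2. Each replacement will carry the aacC1 gentamicin cassette between flanks of about 0.5 kb in a sacB vector. As an untested precaution, the cassette will have its own promoter and no terminator.

3. Integrants of both designs will be resolved in parallel on LB agar with 10% sucrose. Gentamicin will be omitted so that selection favors neither design. About 50 segregants of each will be screened by PCR, and the counts reported separately.

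4. Where in-frame mutants appear, we will check downstream expression and use them.

5. Where none appears, we will first try the retained cassette, counterselecting its integrants on sucrose, confirming loss of the vector marker, and verifying replacement by colony PCR. We will also include gentamicin in this counterselection, forgo later excision, and measure downstream transcripts, all reasonable measures whose benefit is unproven.

6. A phenotype will be assigned to a target only after complementation with that gene alone, because the cassette could alter expression of its neighbors.

Targets yielding neither allele will be reported as unresolved. Any target yielding a verified mutant of either design will be classified as dispensable on rich medium. When only the replacement is recovered, that strain and its complemented derivative will go forward to the growth assays.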